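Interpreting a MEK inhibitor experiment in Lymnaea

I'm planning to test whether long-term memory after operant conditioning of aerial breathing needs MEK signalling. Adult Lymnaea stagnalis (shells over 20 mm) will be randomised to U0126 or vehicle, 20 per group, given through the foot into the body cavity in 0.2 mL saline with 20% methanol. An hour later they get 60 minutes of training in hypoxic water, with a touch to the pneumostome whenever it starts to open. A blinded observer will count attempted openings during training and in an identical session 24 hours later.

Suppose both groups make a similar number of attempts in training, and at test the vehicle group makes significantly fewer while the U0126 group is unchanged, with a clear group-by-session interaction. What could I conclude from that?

I'll follow the snail through its day. It is picked up, pricked in the foot, withdraws, probably expels some haemolymph, and receives 40 microlitres of methanol in saline. That is a real insult to an animal of a few grams, roughly 1–3% methanol once distributed, and stress can alter memory in Lymnaea. Could the injection be what blocks it? The vehicle snails go through all of this and still show the reduction a day later, so it cannot explain the difference. Solvent might make memory easier to disrupt, but U0126 would still be doing the disrupting.

An hour later the snail is in hypoxic water, surfacing and being touched each time it tries to breathe. If the drug left it sluggish or changed its need for air, it would receive a different amount of training. That would have to be substantial to abolish memory, yet the groups make similar numbers of attempts and so get similar numbers of touches. It then has a day to recover, and at test it tries as often as before, which fits poorly with lingering sickness.

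What are its neurons experiencing meanwhile? U0126 is present during training and probably for some time afterwards, so it could act on either learning or consolidation. Similar training totals don't separate those. It could also hit something besides MEK, though at an ordinary dose MEK is the likeliest target.

I would conclude that U0126 given before training prevents the 24-hour memory seen in controls, supporting a requirement for MEK signalling in forming long-term memory. The injection and methanol don't undermine that reading. Reduced phospho-ERK in the ganglia and no effect of the inactive analogue U0124 would strengthen the attribution to MEK, while a claim about consolidation specifically would need intact short-term memory or dosing after training.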